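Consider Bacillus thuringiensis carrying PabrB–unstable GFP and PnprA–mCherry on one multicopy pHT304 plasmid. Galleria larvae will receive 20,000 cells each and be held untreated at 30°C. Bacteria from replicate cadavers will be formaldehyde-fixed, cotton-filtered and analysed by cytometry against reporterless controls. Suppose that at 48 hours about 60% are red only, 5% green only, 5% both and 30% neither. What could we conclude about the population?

My first question is whether the plasmid could create this pattern without antibiotic selection. Growing from 20,000 cells to roughly 10⁸–10⁹ takes about 12–16 net doublings. Making 30% dark would require loss of around 2–3% per generation, and pHT304 is normally much more stable than that in B. thuringiensis. Copy number also varies, but both reporters share the plasmid, so it would brighten or dim them together. It could move borderline cells across a gate, but would not generate opposing red-only and green-only groups.

I also have to consider how long each colour lasts. Unstable GFP reports recent abrB activity, while mCherry persists after nprA switches off. Double positives could therefore be changing state or expressing both. The dark events could include spores, dead cells or living cells using neither promoter, so I wouldn't assign them a single state.

I would conclude that the recovered population really is heterogeneous in promoter activity. About 65% have activated the nprA necrotrophic programme, about 10% show recent vegetative abrB expression, and these figures include 5% carrying both signals. The remaining 30% show neither detectably, and viability staining and microscopy would help identify them. Plasmid behaviour is unlikely to explain the overall division.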